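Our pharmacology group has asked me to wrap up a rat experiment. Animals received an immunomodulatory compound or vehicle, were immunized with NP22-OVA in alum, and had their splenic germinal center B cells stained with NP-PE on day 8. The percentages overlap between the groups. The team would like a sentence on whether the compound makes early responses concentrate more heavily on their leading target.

Writing "no effect on focusing" would mistake an insensitive assay for an inactive compound. With 22 haptens per carrier, NP probably wins so completely in vehicle rats that treatment could hardly widen its lead. Nobody measured the OVA binders either.

I need a closer contest. I will prepare lighter conjugates, estimate loading as (A430/4230)/(A280/30590), and start near 3 and 9 NP per OVA. Those targets rest on narrow evidence from mice, so I must find the switch in untreated rats myself. I want one batch favoring OVA and another favoring NP, with the minority easy to count in each.

Then I will cross both batches with compound and vehicle, stain parallel tubes with NP-PE and OVA tetramer, and divide each rat's frequency for the usual winner by that for the usual loser. I will also record both frequencies and germinal center size.

True focusing should help OVA under one batch and NP under the other. If NP gains under both, I will suspect an antigen-specific effect. For now, my sentence is that the question remains open.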